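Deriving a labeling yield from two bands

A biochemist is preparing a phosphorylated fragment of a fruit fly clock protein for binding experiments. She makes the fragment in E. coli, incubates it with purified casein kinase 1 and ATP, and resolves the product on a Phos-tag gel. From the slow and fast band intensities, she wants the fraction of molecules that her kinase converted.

Reporting f = slow/(slow + fast) as the conversion would credit her kinase with any bacterial phosphorylation. Let b be the fraction shifted inside E. coli, which can exceed zero even without a kinase domain. If the reaction shifts a further fraction n, then f(zero) = b and f(end) = b + n. Hence n = f(end) − f(zero).

Too little is known to predict b, so she must measure it. If the stock shows a phosphatase-sensitive shift, she should dephosphorylate it to free occupied sites, repurify to remove the phosphatase, and subtract whatever baseline remains.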